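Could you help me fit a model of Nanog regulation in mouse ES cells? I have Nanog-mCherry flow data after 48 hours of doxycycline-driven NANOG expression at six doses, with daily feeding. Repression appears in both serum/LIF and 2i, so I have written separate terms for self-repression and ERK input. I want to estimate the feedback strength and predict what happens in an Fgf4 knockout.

Before fitting, repeat the series in cells adapted to serum/LIF with 1 µM PD0325901 alone. Your 2i data cannot represent zero ERK, because CHIR99021 lets phospho-ERK recover from about eight hours after feeding. PD alone should sustain suppression. Experience varies between labs, so blot both conditions across the 48 hours.

Confirm induction, then fit repression as 1 − (induced/uninduced), using background-subtracted medians within each medium. If PD alone removes it, make feedback strength depend on ERK. Otherwise, your model will predict intact autorepression in the knockout, where you should expect to lose it.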